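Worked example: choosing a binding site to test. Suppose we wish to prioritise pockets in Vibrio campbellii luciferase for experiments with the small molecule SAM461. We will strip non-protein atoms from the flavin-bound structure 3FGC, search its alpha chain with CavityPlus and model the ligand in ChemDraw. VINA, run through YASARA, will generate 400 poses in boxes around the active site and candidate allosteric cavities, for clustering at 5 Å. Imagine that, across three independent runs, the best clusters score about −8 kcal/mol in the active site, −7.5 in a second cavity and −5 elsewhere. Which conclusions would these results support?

VINA samples ligand positions and conformations, usually against a rigid protein, and ranks them with an approximate empirical score. Its errors relative to real binding energies are roughly 2 kcal/mol. Agreement between independent runs indicates that the search has converged, but every run shares the same scoring errors.

The 0.5 kcal/mol gap between the active site and the second cavity is therefore too small to choose between them, particularly since removing flavin leaves the active site already shaped to hold a ligand. Their lead of 2.5 to 3 kcal/mol over the remaining sites is large enough to be useful for a shortlist.

The results support prioritising both the active site and the second cavity, with the other pockets ranked lower. They do not establish binding, affinity or mechanism. The next step is to measure inhibition of purified luciferase while varying reduced flavin and aldehyde, to see whether SAM461 competes with either substrate, and to use the best poses to select residues for mutation in each pocket.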